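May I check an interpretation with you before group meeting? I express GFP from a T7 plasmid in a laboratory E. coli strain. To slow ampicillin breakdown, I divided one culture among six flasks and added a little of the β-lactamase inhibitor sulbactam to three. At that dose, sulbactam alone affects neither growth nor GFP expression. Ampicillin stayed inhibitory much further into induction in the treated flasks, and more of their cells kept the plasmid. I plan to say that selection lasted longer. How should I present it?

Your interpretation is sound. The case that calls for more caution is a vector redesigned to synthesize less β-lactamase. Its carriers have less protein to make, so they may keep the plasmid better even without ampicillin, and only a drug-free comparison can tell whether selection matters.

You divided a single culture and inhibited the enzyme after it was made. Treated cells still pay to synthesize it, so that saving is absent, and you can go ahead with the usual presentation.

Calculate each flask's retention as colonies on ampicillin plates divided by colonies on plain plates, allowing for dilution. Show all three values per treatment and the difference between their means at each sampling time. Underneath, mark the time of induction and the measured interval during which ampicillin exceeded the host's minimum inhibitory concentration.

Then say that protecting ampicillin held back plasmid-free cells for more of the production period. Limit the claim to the hours you sampled, because those cells can still take over once the drug is gone.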